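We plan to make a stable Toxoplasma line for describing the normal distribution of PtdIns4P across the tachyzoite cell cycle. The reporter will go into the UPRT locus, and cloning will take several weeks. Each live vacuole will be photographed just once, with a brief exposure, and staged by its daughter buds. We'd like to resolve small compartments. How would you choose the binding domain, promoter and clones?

Light damage would be most people's first thought, but a single brief exposure gives it little chance to affect the picture.

The long exposure is to the reporter, which will spend weeks bound to a component that the cells depend on. Anything that engages a live process in order to read it can move that process to a new state, which then passes for normal. Heart cells paced electrically for easier comparison can lose a genetic difference in beat duration, probably because the stimulus cuts short their natural voltage drift.

For you, the imposed influence is lipid binding, and the wish for a crisp image will tempt you to maximise it. Strong expression of a high-affinity domain such as P4M generates a bright apical mass of undersized vesicles carrying dense granule cargo, probably by depriving maturing granules of PtdIns4P. It looks like the Golgi, and such clones grow normally. You would overstate an apical pool and understate the true Golgi pool.

Choose GOLPH3, whose dissociation constant is about 3 µM against 4 nM for P4M. Use a modest promoter and avoid tandem domains. Even GOLPH3 occasionally causes clusters when very abundant, so keep clones across a range of brightness and stain them for the cargo protein GRA3. Score at least 50 vacuoles in each of three replicates, and build your cell-cycle series from clones whose granules are as dispersed as those of the probe-free parent.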